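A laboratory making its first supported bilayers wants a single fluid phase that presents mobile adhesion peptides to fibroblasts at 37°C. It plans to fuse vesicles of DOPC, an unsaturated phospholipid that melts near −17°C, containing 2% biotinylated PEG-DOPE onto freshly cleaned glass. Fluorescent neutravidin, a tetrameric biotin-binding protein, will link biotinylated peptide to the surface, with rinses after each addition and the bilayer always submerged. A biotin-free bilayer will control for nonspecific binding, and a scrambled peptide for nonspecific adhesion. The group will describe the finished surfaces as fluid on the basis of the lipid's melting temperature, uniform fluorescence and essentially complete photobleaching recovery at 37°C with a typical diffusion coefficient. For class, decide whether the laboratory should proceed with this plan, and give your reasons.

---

DOPC at 37°C is more than fifty degrees above its transition, so I have no real doubt about the lipid itself. What the group is taking on trust is that the peptide moves as freely as the thing they observe. How could it be stuck on top of a fluid membrane?

Neutravidin has several binding sites, and 2% biotinylated lipid is enough to recruit a dense protein layer. It could crosslink lipids and jam into a sluggish sheet while the DOPC flowed underneath. A lipid dye would miss that. Here, however, the fluorescent molecule is neutravidin, the peptide's own anchor, and bleaching is done on the finished surface at the working temperature. A jammed layer would recover slowly or incompletely, so it could not pass their test. I also know that neutravidin is much less inclined than streptavidin to form two-dimensional crystals. That account fails.

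Could the surface be a carpet of unfused vesicles? That might look uniform, and it is an easy mistake for beginners, but separate vesicles would not exchange label across a bleached spot. Phase separation is also unlikely, because both lipids carry oleoyl chains and there is no cholesterol or saturated component. Air damage is dealt with by keeping everything submerged.

Perhaps some peptide could stick directly to defects and remain invisible. But clean glass and a continuous bilayer leave little room for that, free peptide is rinsed away, and the biotin-free and scrambled controls address nonspecific binding and adhesion. Fibroblasts may spread poorly because mobile ligands resist little traction, or may later gather them into clusters. Those would be responses to a fluid surface and would not contradict its description as prepared.

I find the straightforward account much the stronger, since the composition predicts fluidity and the measurement tests it on the relevant molecule. I am confident that the laboratory should proceed as planned, and call the surfaces fluid when they meet its stated criteria.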